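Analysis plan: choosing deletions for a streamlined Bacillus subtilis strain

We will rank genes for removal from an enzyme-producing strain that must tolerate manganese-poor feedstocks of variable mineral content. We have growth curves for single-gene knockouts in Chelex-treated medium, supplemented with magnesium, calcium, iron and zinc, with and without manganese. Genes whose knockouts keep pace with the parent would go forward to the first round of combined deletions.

No gene will be cleared on these curves alone, because as little as 1 µM iron can conceal a need that emerges when manganese is scarce. We will preculture and retest proposed deletions with manganese, iron and zinc omitted, alongside separate 1 µM additions of each. Knockouts that trail the parent but recover with manganese will leave the deletion list, even if iron also helps. We will test specificity by asking whether each defect deepens in a background lacking manganese importers. Evidence for masking is narrow, so our iron cultures will check it.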